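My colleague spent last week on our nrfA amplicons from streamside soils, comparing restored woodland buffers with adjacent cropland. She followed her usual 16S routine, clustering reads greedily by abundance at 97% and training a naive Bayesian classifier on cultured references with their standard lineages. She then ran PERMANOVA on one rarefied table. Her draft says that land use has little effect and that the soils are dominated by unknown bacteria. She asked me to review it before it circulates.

These reads arise when primers amplify nrfA from any soil organism carrying a matching copy. Each read records the gene's ancestry, which often differs from its host's. There are at least eighteen clades, some spanning several phyla, and one taxon can appear in several. A read can thus match references closely while its bootstrap votes split among unrelated hosts. Her "unknown bacteria" may belong to familiar clades.

The main repair is to the reference labels.

1. Assign the references to published clades, placing unlabeled ones on a protein tree with known members. If no known members are available, define and name well-supported clades.
2. Treat each gene copy separately, ignore the organism's name when choosing its clade, and mark uncertain placements as unassigned.
3. Add environmental clones that fall within clades, padding their missing ranks. They may be the closest relatives of her OTUs.
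4. Prefix every rank: `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. Votes for different phyla within a clade now agree at the top rank, and a taxon's separate clades remain distinct in summaries.
5. Classify OTU representatives with classify.seqs. A cutoff of 50 is a permissive start and refers to bootstrap support, not sequence identity.
6. Report each clade with its deepest supported taxon.

A fuller set of names does not prove accuracy, and added references can raise assignment rates by themselves. She should compare the fraction assigned at each rank using the same references with and without prefixes, choose the cutoff from errors on held-out references, and confirm important OTUs on the tree.

The weak land-use effect also needs another look. Greedy clustering can absorb distinct sequences into large OTUs, coarsening names and hiding differences. Tightening it to 98% may only multiply OTUs. Before the final classification, she should recluster with OptiClust at 97%, then repeat PERMANOVA over about ten rarefactions. She should use the full table, since differences may lie outside the commonest OTUs. Evidence for this clustering benefit is limited, so comparing both tables is worthwhile.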